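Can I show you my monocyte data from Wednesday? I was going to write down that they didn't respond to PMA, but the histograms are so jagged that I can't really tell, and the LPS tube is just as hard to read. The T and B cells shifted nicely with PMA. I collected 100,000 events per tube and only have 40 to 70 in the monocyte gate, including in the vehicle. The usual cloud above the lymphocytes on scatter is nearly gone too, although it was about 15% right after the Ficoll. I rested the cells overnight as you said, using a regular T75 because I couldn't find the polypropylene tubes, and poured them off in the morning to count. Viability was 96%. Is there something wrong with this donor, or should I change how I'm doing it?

Your donor is probably fine, and the monocytes most likely stayed in the T75. They stick to tissue culture plastic overnight, so pouring collects mainly lymphocytes. That fits their disappearance even from the vehicle tube, and the 96% viability only describes the cells you recovered. Record Wednesday as "monocytes not evaluable, too few events," since 40 to 70 can't support calling them unresponsive. Keep the T and B results, noting the depletion.

For the next run, I'd change these things:

- Rest the cells in polypropylene at 1 to 2 million per mL with the caps loose. Ordinary cloudy 15 or 50 mL conicals are usually polypropylene, and ultra-low attachment plates also work.
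- Check the CD14 percentage before and after resting, so you catch any loss before stimulating.
- Stimulate in polypropylene too, and fix before transferring, because PMA and LPS make monocytes stickier.
- Set acquisition to stop on at least 2,000 monocytes. Judge them by the LPS tube, since even healthy monocytes may show little NF-κB response to PMA at 30 minutes.

If you still have the flask, look for attached cells under the microscope, which is the quickest confirmation. Cold PBS with 2 mM EDTA for 10 to 15 minutes and gentle scraping will lift them for a CD14 stain, though I'd use fresh cells for signaling.

If recovery is still poor in polypropylene, shorten the rest to one or two hours. And yes, bring the plots, especially scatter before and after the rest.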